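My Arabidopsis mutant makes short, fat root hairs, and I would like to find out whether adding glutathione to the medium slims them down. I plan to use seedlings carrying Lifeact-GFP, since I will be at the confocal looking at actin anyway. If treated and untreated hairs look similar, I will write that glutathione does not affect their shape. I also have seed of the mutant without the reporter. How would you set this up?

Sow the reporter-free seed, and measure the hairs before writing that sentence. In fission yeast hob3∆ lacking the glutathione-degrading enzyme Dug1, glutathione returns untagged cells to about normal width, while Lifeact-GFP cells look no different. The tag may hide the response, or inspection may miss it. That pattern is known in yeast, so for root hairs it is a reason to check.

Grow untagged wild type and mutant with and without glutathione in three independent batches. Measure width at a fixed distance from the tip in hairs of comparable age, and calculate rescue as untreated minus treated width.

Include the mutant lacking a relevant glutathione-degrading enzyme if you can obtain it, because the yeast mutant does not narrow with Dug1 intact. Give that line its own untreated control, as losing the enzyme could change width by itself.

To use your confocal line as evidence, measure it identically alongside its untagged counterpart and compare their rescues. Draw your conclusion from untagged widths, and limit any negative claim to the enzyme backgrounds you tested.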